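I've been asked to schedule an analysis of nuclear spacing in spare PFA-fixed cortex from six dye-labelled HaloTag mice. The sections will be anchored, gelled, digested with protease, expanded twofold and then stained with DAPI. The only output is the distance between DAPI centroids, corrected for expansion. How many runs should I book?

The digestion gives me pause, since a label held through protein can leave when that protein is cut. If I were quantifying synaptic HaloTag dye, it could read low. I'd then use light anchoring, a high-acrylamide, low-acrylate gel and just three hour-long water washes, with time for a trial section because labs' results vary.

But that dye never enters this measurement. DAPI goes on afterwards and reports where the DNA is. Even if all the HaloTag dye washed out, the centroids would be the same.

I'll keep the digestion and book one run containing sections from all six mice, with the mouse as the unit of replication.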